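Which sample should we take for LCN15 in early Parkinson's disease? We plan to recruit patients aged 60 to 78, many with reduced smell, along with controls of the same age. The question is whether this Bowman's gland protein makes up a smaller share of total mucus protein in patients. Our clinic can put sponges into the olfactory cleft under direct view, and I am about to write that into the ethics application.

Write in a short comparison of two methods first. Precise placement does not guarantee an LCN15-rich sample. In younger adults who smell normally, a head-down saline lavage beats the cleft sponge roughly tenfold in LCN15 per unit protein. Lavage also recovers measurable LCN15 from older people, though levels tend to be lower past 50. Whether it outperforms a sponge in patients like yours is still an open question.

Recruit three or four such patients who can safely kneel and rise with help. With their knees bent and forehead on the floor, instil 1 mL of saline at 37 °C into one nostril. After 1 minute, help them stand and catch the fluid. Then leave a sponge in the opposite cleft for 10 minutes. Snap-freeze both fluids in liquid nitrogen and store them at −80 °C.

Dilute each to land within the ELISA standard curve, and calculate LCN15 over total protein. If either method is several times richer in most participants, adopt it. If neither is, use the more convenient one for all patients and controls.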